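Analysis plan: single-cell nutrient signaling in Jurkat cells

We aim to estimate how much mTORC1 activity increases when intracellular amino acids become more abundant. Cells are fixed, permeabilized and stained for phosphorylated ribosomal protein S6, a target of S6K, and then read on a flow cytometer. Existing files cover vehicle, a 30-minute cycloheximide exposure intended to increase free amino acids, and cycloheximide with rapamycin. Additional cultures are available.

The primary estimate will come from new cultures given amino acids directly. Cycloheximide prevents renewal of NPRL2, a GATOR1 subunit that restrains mTORC1, so the existing fluorescence may combine nutrient sensing with loss of inhibition. A half-life of around 15 minutes would remove about three quarters during our exposure. That figure rests on tagged, overexpressed protein in one cell line, and a causal contribution is unproven, so we will apply no numerical correction.

1. We will deprive cells of amino acids for 50 minutes in medium containing dialyzed serum.
2. We will supply warm, pH-neutral amino acids, including glutamine, at normal medium concentrations, leaving serum and glucose unchanged. Controls will receive a mock addition.
3. We will fix cells after 10 minutes and compare median phospho-S6 fluorescence in viable single cells across independent experiments. Parallel lysates will provide phospho-T389/total S6K ratios.

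Any secondary analysis of cycloheximide will require the following checks.

4. We will harvest drug and vehicle samples at 0, 5, 10, 15 and 30 minutes for phosphorylation, intracellular amino acids and NPRL2 immunoblots. The antibody will be validated on NPRL2-depleted cells. NPRL3 is stable and cannot serve as a proxy.
5. We will regress the natural logarithm of loading-normalized NPRL2 on time and, if it declines, calculate half-life as −0.693/slope.
6. We will seek an interval in which amino acids and phosphorylation have increased but NPRL2 has not yet decreased. Without one, we will describe the effect solely as a response to translation inhibition. With one, we will still acknowledge other unstable inhibitors, including REDD1.

The rapamycin files cannot settle the question, because both mechanisms act through mTORC1. Another translation blocker would likewise prevent protein renewal. We will not attempt rescue by proteasome inhibition, which moves NPRL2 into the nucleus and reduces amino acid recycling.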